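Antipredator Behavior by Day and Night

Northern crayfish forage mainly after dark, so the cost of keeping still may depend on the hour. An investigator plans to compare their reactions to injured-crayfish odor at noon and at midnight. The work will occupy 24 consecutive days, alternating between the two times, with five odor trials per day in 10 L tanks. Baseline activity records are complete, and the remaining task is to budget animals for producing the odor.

Three donors can supply this entire experiment. Customary doses are tens of times stronger than necessary, so dilution provides the volume, while freezing preserves activity for about a month. Daily preparation would consume 24 animals and give noon and midnight subjects different donors.

Donors of both sexes are chilled for ten minutes and killed by midline splitting in a single session. Both claw palms and three abdominal joints are severed, and each cut surface is flushed with 10 mL of water. The resulting 300 mL is filtered, pooled and frozen at once at −20°C in 11 mL aliquots. One is thawed per session and brought to 110 mL. Within 3.5 hours, each subject receives 20 mL, released close beside it.

Because other laboratories have had uneven results with frozen material, water controls belong in every week and at both hours. Food odor is given before each five-minute observation to encourage walking, and movement is scored as (after − before)/before. Cue scores that drift toward the control scores suggest that the stock is fading.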